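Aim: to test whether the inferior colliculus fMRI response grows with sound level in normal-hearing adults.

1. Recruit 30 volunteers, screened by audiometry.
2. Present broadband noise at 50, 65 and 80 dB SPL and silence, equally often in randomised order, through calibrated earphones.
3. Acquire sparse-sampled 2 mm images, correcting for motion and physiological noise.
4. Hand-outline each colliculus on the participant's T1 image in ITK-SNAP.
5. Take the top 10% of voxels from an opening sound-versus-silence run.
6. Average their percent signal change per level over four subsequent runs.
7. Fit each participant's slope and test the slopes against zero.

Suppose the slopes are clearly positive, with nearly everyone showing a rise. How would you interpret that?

What could give us a rise in nearly everyone if the collicular response were really flat? Choosing the top 10% of voxels is the first suspect, since selection captures favourable noise. However, we select on the opening run and measure on four later runs, so that noise should not carry into the slopes. The localiser could favour voxels that prefer its sound level, but their rise in independent data would still be real. It simply describes the most sound-responsive part of the colliculus.

Next we can look at the fit. Treating silence as a fourth sound level could turn a simple on-off response into a positive slope. Here, though, silence supplies the baseline for percent signal change, so the natural reading is a slope across 50, 65 and 80 dB, where an on-off response would be flat.

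Scanner noise is another candidate, because earphone calibration says nothing about masking. Sparse sampling lets us present sounds in quiet gaps and largely separates their responses from those to the scanner, while randomisation spreads carryover and drift across levels. Loud sounds might also provoke movement or changes in breathing, which matter in a small structure beside pulsating fluid. We correct for both, however, and any residue would have to track level with the same sign in nearly everyone, within anatomically outlined auditory voxels. That is much less plausible than stronger neural drive. Some blurring from nearby veins is possible at 2 mm, but their sound-driven signal would probably originate largely in the colliculus itself.

I would accept the plan and result as they stand. We can be quite confident that the fMRI response in the sound-responsive inferior colliculus grows with broadband noise level between 50 and 80 dB SPL in normal-hearing adults, with little risk that selection or acquisition created the trend.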